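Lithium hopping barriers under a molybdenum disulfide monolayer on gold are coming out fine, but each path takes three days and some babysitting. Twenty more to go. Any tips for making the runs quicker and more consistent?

The biggest saving usually comes from reusing your converged paths as starting guesses. I'd set up the rest like this:

1. Remove duplicates. Group hops by symmetry and local registry, and relax each shared endpoint only once.
2. Seed each band with the lithium position and sheet distortion from the closest finished path, or use IDPP interpolation.
3. Use three images for simple hops, run in parallel. One climbing image often suffices for a symmetric hop.
4. Converge in two stages. Reach about 0.1 eV/Å with coarse k-points, then turn on climbing and finish at production settings and about 0.03 eV/Å. Endpoints must use the same final settings.
5. Freeze the lower gold layers, but leave the sheet free, since its flexing affects the barrier.
6. Script the stages with ASE or custodian, restarting automatically from saved geometries and wavefunctions. Have it flag stalled forces, intermediate minima and sheet sliding.

If a band oscillates, switch to FIRE with a maximum step near 0.1 Å. If it still stalls, start a dimer search from its highest image.

Before launching the batch, repeat one finished path and aim for agreement within about 0.02 eV. Use that run to tune parallelization too, since several modest jobs often get through more paths than one large job.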